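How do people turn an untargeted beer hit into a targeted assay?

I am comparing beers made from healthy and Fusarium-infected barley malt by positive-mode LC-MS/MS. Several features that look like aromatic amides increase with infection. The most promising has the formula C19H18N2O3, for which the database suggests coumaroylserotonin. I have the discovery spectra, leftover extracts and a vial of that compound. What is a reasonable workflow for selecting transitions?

Find the acyl fragment in the spectrum recorded from the beer before you tune anything. An ion at m/z 147.044 indicates coumaroyl, 131.049 indicates cinnamoyl, and 163.039 indicates caffeoyl. Subtract it from 323.139 to obtain the amine's mass.

With F. culmorum-infected malt, the marker can be the cinnamoyl compound. Its loss of 192.090 corresponds to serotonin plus one oxygen. It can accompany increased serotonin and broadly resemble coumaroylserotonin in MS/MS, yet escape a method built from your vial.

If that is your fragment, proceed as follows:

1. Start with 323.1 → 131.05 and try 103.05 and 77.04 as qualifiers, adjusting collision energies with leftover extract.
2. Include 323.1 → 147.04 and spike in your standard. Different retention together with a different acyl ion excludes the database suggestion.
3. Verify that your transitions line up with the discovery peak and are stronger than in healthy-malt beer.

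Use relative responses and describe the marker as a putative oxygenated cinnamoyl-serotonin derivative. Its amine remains unconfirmed, and little is known about other cultivars or isolates, where genuine coumaroylserotonin may occur.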